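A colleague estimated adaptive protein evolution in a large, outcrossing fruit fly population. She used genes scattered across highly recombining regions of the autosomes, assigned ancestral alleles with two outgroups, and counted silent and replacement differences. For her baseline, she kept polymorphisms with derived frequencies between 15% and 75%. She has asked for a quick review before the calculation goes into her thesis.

Keep the 15–75% window and proceed. Dropping high-frequency variants inflates adaptation when sequences lack recombination, because sweeps then pull many weakly deleterious mutations to fixation and the dropped variants hold the evidence. Her genes are dispersed through highly recombining regions, where beneficial alleles readily separate from harmful neighbours, so that reason for widening the window does not apply. The usual calculation stands: multiply silent fixations by replacement polymorphisms/(silent polymorphisms + 1), then subtract the product from replacement fixations. She should state the window and all four counts.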